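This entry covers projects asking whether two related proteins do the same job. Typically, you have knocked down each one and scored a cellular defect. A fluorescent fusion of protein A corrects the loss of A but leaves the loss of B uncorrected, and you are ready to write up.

1. Hold any claim of non-redundancy. A tag can leave enough activity for complete self-rescue but too little to replace B, even in one assay.
2. Repeat both knockdowns with empty vector and knockdown-resistant, untagged A or B, beside the fusion and undepleted controls. This tests the native protein.
3. Immunoblot the samples, because unequal doses can imitate tag effects.
4. Claim a B-specific function only if adequately expressed, untagged A rescues its own loss but fails where B succeeds. If it rescues both, A can substitute at that dose.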